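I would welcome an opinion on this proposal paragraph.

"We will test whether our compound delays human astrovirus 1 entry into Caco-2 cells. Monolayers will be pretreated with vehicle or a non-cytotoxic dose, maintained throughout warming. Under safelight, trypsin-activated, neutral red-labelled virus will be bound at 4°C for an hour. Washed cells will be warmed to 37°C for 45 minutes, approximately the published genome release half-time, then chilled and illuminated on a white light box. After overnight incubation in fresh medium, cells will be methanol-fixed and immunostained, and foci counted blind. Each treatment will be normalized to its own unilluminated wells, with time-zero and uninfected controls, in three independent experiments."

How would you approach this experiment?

Let's start with what the light does. Neutral red held beside the RNA inside the capsid makes the virus photosensitive, and that sensitivity disappears when the genome is released and the dye disperses. Foci in illuminated wells therefore represent virus that passed this step within 45 minutes. Sampling near the half-time suits us, because a late sample would let delayed virus catch up. Even if our kinetics differ somewhat from the published value, the vehicle wells will show whether we are between baseline and plateau.

We might worry that incomplete labelling or weak illumination would let intact particles survive and pass for uncoated ones. The time-zero control measures exactly that background. Chilling limits further entry on the light box, and the safelight protects the virus beforehand.

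Could the compound reduce binding or later replication and mimic a delay? Those effects should lower counts in illuminated and unilluminated wells alike, so normalizing each treatment to its own dark wells largely cancels them. Fresh medium also lets reversibly delayed virus finish entering in the dark wells. A photosensitizing compound would escape this correction, but nothing stated suggests we have one.

Then there is overnight spread, which could blur the link between foci and entry events. Astrovirus progeny need trypsin activation to become efficiently infectious, and only the inoculum is described as receiving it, so we should be counting essentially one round. Methanol fixation is suitable for staining the capsid antigen made in that time.

I would go ahead as planned, and I am fairly confident that the controls cover the main risks. A lower light-resistant fraction with compound would support slowed or impaired entry at or before genome release, which is the question the proposal asks.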